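A sugar–pyridinium salt can turn up in a flask meant to yield a sugar phosphate. Its source is the solvent, pyridine, which is so plentiful that it attacks reactive sugars and knocks off their activated phosphorus group.

In membrane tests, sodium chloride added merely to balance osmotic pressure lets citrate-coated gold particles release dye from lipid vesicles, possibly by stiffening the membrane. In low salt, almost nothing escapes. The mechanisms differ, but both times the surroundings take part.

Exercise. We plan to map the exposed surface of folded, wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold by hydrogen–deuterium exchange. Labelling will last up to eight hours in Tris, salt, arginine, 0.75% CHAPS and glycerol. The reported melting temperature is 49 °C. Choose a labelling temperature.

Solution. Once more a supporting ingredient swamps the subject, magnifying any slight interaction. Here it is CHAPS, which probably favours unfolding, so warm labelling could make buried regions appear exposed.

This construct melts around 37 °C in 0.75% CHAPS, some 12 °C below the reported detergent-free value, so start near 25 °C. Evidence from other proteins is mixed, with shifts both ways. Check fluorescence melting curves in the actual labelling buffer, with and without CHAPS, and label below the onset of unfolding, at least 10–12 °C under the midpoint with detergent.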